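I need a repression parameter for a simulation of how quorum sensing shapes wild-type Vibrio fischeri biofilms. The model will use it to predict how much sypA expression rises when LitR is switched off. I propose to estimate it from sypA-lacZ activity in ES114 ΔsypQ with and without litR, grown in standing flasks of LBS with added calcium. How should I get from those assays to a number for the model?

First establish which strains can supply that number. Your proposed pair gives about a twofold rise when LitR is removed, whereas strains with an intact syp locus give very little. If you enter a factor of two unchecked, every prediction will inherit a response that may not apply to the biofilms you are simulating.

1. Set up replicate standing flasks of four reporter strains: wild type, ΔlitR, ΔsypQ and ΔlitR ΔsypQ. Grow a promoterless control in the same medium.
2. Withdraw and assay a routine aliquot from each flask.
3. Collect and lyse the entire remainder, taking particular care over the pellicle and material stuck to the glass. Your model is about those cells, so the measurement has to include them. This is the leading option for dealing with sampling bias, although its success here has yet to be demonstrated.
4. Inspect the lysates under a microscope to confirm lysis, then measure reporter activity and total protein.
5. Express activity per unit protein. Calculate F(intact) as ΔlitR divided by wild type, and F(deleted) as the double mutant divided by ΔsypQ. Work out the corresponding ratios for the aliquots too.
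6. Withhold any estimate from a run with unbroken clumps or activity barely above the promoterless control. Fix the lysis or sensitivity and rerun it.

A gap between the aliquot ratios that closes in whole cultures suggests a measurement bias. A gap that remains favors a real biological difference, but it identifies no mechanism and would not justify adding a feedback loop to your equations.

If the two whole-culture values agree, use the convenient ΔsypQ pair for further calibration in these conditions. If they do not, fit the model's reporter response to whole-culture F(intact), with its uncertainty, even if that value is close to one.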